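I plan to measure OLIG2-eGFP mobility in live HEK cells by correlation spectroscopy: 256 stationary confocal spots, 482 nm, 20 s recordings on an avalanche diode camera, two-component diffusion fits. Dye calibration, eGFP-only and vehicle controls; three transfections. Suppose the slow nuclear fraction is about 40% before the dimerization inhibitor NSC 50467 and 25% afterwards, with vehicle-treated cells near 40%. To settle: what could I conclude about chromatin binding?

Let's draw the curve with two steps: a fast decay around a millisecond for mobile protein, and a slower one, roughly tens to hundreds of milliseconds, for protein that pauses. Free OLIG2-eGFP, even as a dimer, is too small to produce that second step, so transient chromatin interaction is a sensible reading.

We should ask whether bleaching could draw the same thing. A fading trace adds correlation over seconds, usually appearing as a raised tail. To explain our result, it would have to supply a large part of the amplitude and then shrink specifically with inhibitor. Vehicle cells stay near 40% under the same illumination, which argues against repeated exposure causing the fall. The eGFP control checks general drift, although bound protein bleaches more readily. That extra bleaching tends to undercount long binding events and itself depends on immobilisation. We can compare the first and last ten seconds of the existing traces, but bleaching is an unlikely explanation for this shift.

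Next we consider brightness, because correlation amplitudes weight each particle by its brightness squared. Splitting dimers could lower the slow amplitude without releasing any protein. Going from 40% to 25% halves the slow-to-fast ratio, so we would need the extreme case: essentially all slow particles start as doubly fluorescent dimers, all split, and the monomers stay bound while the fast pool is unchanged. Since basic helix-loop-helix proteins need dimerization to grip DNA, that is implausible, although brightness could affect the size of the change.

So we can conclude that NSC 50467 reduces the slow nuclear OLIG2 component by about 15 percentage points, supporting reduced chromatin association, as expected if dimerization promotes binding. We should report these as apparent fractions of the correlation amplitude. They do not measure occupancy of specific DNA sites or, by themselves, prove that the drug acts through dimerization.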